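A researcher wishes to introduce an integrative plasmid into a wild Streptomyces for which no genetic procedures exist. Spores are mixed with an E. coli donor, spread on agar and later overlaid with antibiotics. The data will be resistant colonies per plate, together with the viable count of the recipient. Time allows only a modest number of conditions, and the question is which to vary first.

Let the expected count be N = R × f × p, where R is the number of viable recipients, f is the fraction becoming exconjugants, and p is the chance that an exconjugant gets scored.

Ordinary optimization adjusts cell numbers on soy flour mannitol agar, assuming that f there is large enough to improve. Yet f can be effectively zero on a medium that supports normal growth. Every adjustment then returns a blank plate. It follows that medium must vary first: divide each initial mating between soy flour mannitol and casein starch agar, both containing 10 mM MgCl₂. Casein starch can succeed where the other fails, although why, and in how many strains, remains unknown.

The donor also enters f. Unmethylated DNA from ET12567/pUZ8002 helps against methyl-specific restriction, which some recipients lack. Methylating S17-1 may then raise yield tenfold or beyond. Two donors on two agars give four core conditions.

Finally, p drops when late or unusual colonies are thrown away. Allow a minimum of ten days, subculture shiny, nonsporulating colonies on selective medium without supplemental magnesium or calcium, and establish integration by PCR.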